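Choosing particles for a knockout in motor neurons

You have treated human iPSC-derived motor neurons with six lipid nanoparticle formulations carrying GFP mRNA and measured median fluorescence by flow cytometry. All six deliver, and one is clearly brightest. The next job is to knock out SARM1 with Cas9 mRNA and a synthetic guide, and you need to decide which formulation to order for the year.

Hold the order until you have compared editing, and keep the dimmer candidates in that comparison. A formulation that is several times brighter can edit only half as well as a rival in the same cells.

GFP requires delivery of one short transcript. Editing requires a much longer transcript and a small guide to work in one cell. Particles may package, protect or release these cargoes differently, although the mechanism is unsettled. Correcting for saturation will not help, because saturation can narrow a lead but cannot reverse it.

1. Use the GFP results only to confirm delivery and flag toxicity. Buy small amounts of varied compositions, such as MC3 with and without a cationic cholesterol derivative.
2. Load each with Cas9 mRNA and the same chemically modified SARM1 guide at a 1:1 mass ratio.
3. Start with 125 ng total RNA per 20,000 cells in 100 µL. Add a lower dose to reveal differences hidden by saturation, and treat at least three wells per condition.
4. Measure viability and sequence the target at about two weeks. Neuronal indels can accumulate that long, so an early harvest can understate editing.
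5. Divide each candidate's mean indel fraction by that of a reference formulation at the same dose and time. Weigh this ratio alongside viability.
6. Confirm the winner with fresh particles and a new differentiation before ordering. If its lead is within batch variation, decide on toxicity and cost.
7. Retest whenever the cargo changes. If you add siRNA, include both a nontargeting siRNA control and Cas9 mRNA plus guide alone at equal total RNA, since beating the first does not guarantee beating the second.

Evidence for reversals is narrow, and their frequency is unknown. Dimness is no sign of better editing, and no factor converts fluorescence into indels. Skip this comparison only if these candidates have already been compared with equivalent editing cargo in your cell type.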